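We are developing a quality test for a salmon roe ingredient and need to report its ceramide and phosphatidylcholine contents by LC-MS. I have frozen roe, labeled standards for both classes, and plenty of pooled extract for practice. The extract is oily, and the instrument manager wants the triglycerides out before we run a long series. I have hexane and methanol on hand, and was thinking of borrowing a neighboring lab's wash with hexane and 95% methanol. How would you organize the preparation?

Start with only 2% water in the methanol. The borrowed wash would retain phosphatidylcholine well, but 5% water drives ceramides of all chain lengths toward hexane. Expect their signal to drop by over half relative to water-free methanol, versus around a quarter at 2%, which usually removes most fat already.

Spike both standards into about 3 mg of roe before extraction. Vortex the dried extract with 2 mL of hexane and 1 mL of the methanol phase, centrifuge for five minutes, and dry the lower layer under nitrogen at 30°C for reconstitution.

Oily roe needs its own validation, because this guidance comes from limited experience with mammalian tissue. Try 0%, 2% and 5% water in triplicate on your pool. Measure both layers, correct for dilution and response, and calculate each class's retained share as f = methanol/(methanol + hexane). Make sure the standards follow the native lipids, then adopt the driest mixture that removes enough oil. If ceramides remain weak, re-extract the hexane with fresh methanol phase and check triglycerides again.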